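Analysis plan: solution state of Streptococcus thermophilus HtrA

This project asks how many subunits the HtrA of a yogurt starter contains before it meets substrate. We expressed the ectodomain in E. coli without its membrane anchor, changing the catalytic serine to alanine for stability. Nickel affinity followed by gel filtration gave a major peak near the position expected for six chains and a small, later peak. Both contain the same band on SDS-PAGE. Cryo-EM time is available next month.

The only construct measured lacks its catalytic serine. That change alone can turn a monomeric HtrA ectodomain into a mostly hexameric preparation, so the assignment must come from wild type. The effect is documented for just one enzyme, and this comparison will test it in ours.

1. Restore the serine, keeping the tag and boundaries. Purify both proteins natively and retain every peak.
2. Verify that the wild type is full length by SDS-PAGE and cleaves β-casein (10 µM each, 37°C).
3. Size both at 10, 50 and 200 µM, between pH 6 and 9. Reinject separated peaks to detect slow exchange.
4. Divide apparent mass by sequence mass, resolving ambiguous ratios by multi-angle light scattering.
5. Assign the resting state from intact, active, substrate-free wild type. A monomer is plausible for a Gram-positive ectodomain.

A hexamer confined to the variant will be labeled mutant-associated, although it might still matter on the membrane or with substrate. Refolding cannot replace step 1, because it removes bound peptides but leaves the substitution. Cryo-EM will address architecture only, since it would largely overlook monomers.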